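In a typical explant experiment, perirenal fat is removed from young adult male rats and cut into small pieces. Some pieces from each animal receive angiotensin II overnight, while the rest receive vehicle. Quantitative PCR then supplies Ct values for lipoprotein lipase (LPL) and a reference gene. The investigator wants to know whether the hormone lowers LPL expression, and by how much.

1. Begin with the measurement. Product roughly doubles in each PCR cycle, so relative LPL abundance is proportional to 2^(−ΔCt), where ΔCt = LPL Ct − reference Ct.

2. Within one rat, define ΔΔCt = treated ΔCt − vehicle ΔCt. The treated-to-vehicle ratio is then 2^(−ΔΔCt), and suppression makes ΔΔCt positive.

3. Suppression requires the signal to be relayed inside the cell, apparently by phospholipase C β4 (PLCβ4). With too little relay, ΔΔCt approaches zero even with active hormone. Pairing cancels baseline differences but cannot restore a missing response.

4. The explant inherits its starting PLCβ4 from the donor. The protein is high from around mid-light until lights-off, and fasting lowers it. Accordingly, expect suppression in fat taken 6 or 12 hours after lights-on, and little or none at lights-on or mid-dark.

5. Rats eat at night, so those unresponsive times occur in well-fed animals. Providing food therefore cannot secure a response by itself. Collecting two or three hours after lights-on is also a gamble, being untested and near an unresponsive time.

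6. It follows that, on a 12-hour light, 12-hour dark cycle, **collection time = lights-on + 6 hours**. Schedule additional rats shortly afterward. Leave chow available until euthanasia, since an overnight-length fast can erase the response even then.

7. Nobody knows how long the donor's state persists in culture, so hold any preincubation constant. Include 1 µM angiotensin II for 12-24 hours as a reference, remembering that this far exceeds circulating levels.

8. A null result could still mean a missing relay, so freeze some tissue at dissection for PLCβ4 measurement.

9. Finally, test the premise. The evidence is sparse and establishes neither an exact optimum nor circadian clock control, and it may not extend to females or other depots. Pilot lights-on against six hours later, compare ΔΔCt directly between the times, and use its variability to set the sample size.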